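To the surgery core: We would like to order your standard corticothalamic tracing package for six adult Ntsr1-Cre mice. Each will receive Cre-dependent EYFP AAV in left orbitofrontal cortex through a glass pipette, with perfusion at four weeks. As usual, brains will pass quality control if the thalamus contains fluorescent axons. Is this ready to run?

Reply: Your pass criterion assumes that a line keeps its familiar targets when used in a new area. Layer selectivity is an observation about particular regions, mostly primary cortex, and elsewhere a driver may be active in neurons with other connections. If that applies here, we would reject well-injected brains for lacking thalamic axons and never see their real projections.

We can't say that it happens in orbitofrontal cortex, but findings in nearby medial prefrontal cortex differ from lab to lab. Ntsr1-Cre there can label relatively few layer 5a cells that heavily innervate accumbens, sparing layer 6 (GN220), or chiefly layer 6 corticothalamic cells (a line listed as GN209). It is unknown whether the founder accounts for this.

Please send us your exact line and amend the order to begin with a pilot. We will inject the same virus into primary motor cortex of separate mice, where ordinary layer 6 labeling would argue against faulty stock. In the orbitofrontal brains, we will counterstain layers with calbindin, Ctip2 and FoxP2, immunostain EYFP, and scan accumbens and thalamus before setting a pass criterion.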